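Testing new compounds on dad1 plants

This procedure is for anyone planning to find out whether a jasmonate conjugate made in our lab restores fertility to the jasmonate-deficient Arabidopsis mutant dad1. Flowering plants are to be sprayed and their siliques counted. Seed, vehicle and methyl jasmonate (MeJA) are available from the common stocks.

1. Always run the active hormone, jasmonoyl-isoleucine (JA-Ile), matching your compound's route, vehicle, dose and schedule. In the aos mutant, sprayed homemade JA-Ile gives essentially no siliques while MeJA rescues reliably, so check whether dad1 shares this problem.
2. Compare it with MeJA, housed apart because it is volatile. MeJA shows only that the plants can be rescued.
3. Judge by siliques, because sprayed aos flowers contain JA-Ile and its metabolites despite staying sterile.
4. Unless JA-Ile rescues reproducibly, the assay may miss active conjugates, so log any negative as inconclusive.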